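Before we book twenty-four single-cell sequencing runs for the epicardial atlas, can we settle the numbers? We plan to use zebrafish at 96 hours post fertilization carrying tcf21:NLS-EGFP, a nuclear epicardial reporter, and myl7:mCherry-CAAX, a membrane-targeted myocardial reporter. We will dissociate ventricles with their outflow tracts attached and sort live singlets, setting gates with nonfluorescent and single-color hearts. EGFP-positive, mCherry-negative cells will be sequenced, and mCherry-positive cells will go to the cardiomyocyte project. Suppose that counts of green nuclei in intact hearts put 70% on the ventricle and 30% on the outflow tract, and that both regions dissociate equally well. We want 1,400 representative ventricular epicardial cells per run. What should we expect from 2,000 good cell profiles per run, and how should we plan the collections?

The simple estimate is 70% of 2,000, or 1,400 ventricular cells. It holds only if epicardial cells from both regions are equally likely to get from the heart into the collection tube.

Unequal dissociation is excluded by assumption. Spectral spillover should be handled by the single-color controls. Sampling noise is about twenty cells per run, which would leave half the runs slightly short but would not distort the atlas.

The mCherry exclusion is harder to dismiss. As a matter of known zebrafish anatomy, ventricular epicardium lies directly on myocardium, whereas outflow tract epicardium largely covers the bulbus arteriosus, which is smooth muscle and lacks myl7 expression. The red reporter is in the myocardial membrane, the very material likely to remain stuck to a neighbor when cells are pulled apart. A ventricular epicardial cell carrying such a fragment could pass as a live singlet yet score red. Outflow tract cells would mostly escape this.

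The planned controls would not reveal that transfer, because green-only hearts have no red membrane to donate. The gate could therefore send ventricular epicardium to the cardiomyocyte project. For illustration, losing half would leave 35 ventricular cells for every 30 outflow tract cells, or about 1,080 per run. Losing four fifths would leave about 640. Sequencing more would not restore representativeness if the most tightly attached cells were those lost.

A shortfall seems more likely than not, although its size cannot be calculated from these facts. One pilot sort of double-transgenic hearts should precede the booking, with all live EGFP-positive singlets counted and the double-positive fraction examined under a microscope with a nuclear stain. A single green nucleus with red surface patches would indicate carried membrane, while a second nucleus would indicate a true doublet.

The working expectation is fewer than 1,400 ventricular cells, with outflow tract overrepresented. Collections should be planned around EGFP-positive singlets including those with red fragments, with the pilot setting the mCherry boundary and the number of hearts before the twenty-four runs are booked.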